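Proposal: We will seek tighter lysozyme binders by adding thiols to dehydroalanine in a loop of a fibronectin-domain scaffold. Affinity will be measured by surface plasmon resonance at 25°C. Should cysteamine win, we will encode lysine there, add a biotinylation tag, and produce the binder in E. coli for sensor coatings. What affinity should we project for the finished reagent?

Review: You would select a molecule made by one process and deliver one made by another. Such replacements preserve the feature you designed, but can drop accidental features that the screen also rewarded.

Your screened residue would be a D/L mixture, possibly in a rearranged loop, while the production residue would be purely L. Borrowing the hit's affinity could therefore overstate the sensor's sensitivity.

Encoded lysine can fail to reproduce a cysteamine adduct's gain, even after identical chemical treatment. The evidence is limited to one antibody site, with no established cause, so for your scaffold this is a suspicion to test. Project no improvement yet. Measure the parent, adduct, lysine mutant and chemically treated lysine mutant over the same concentrations, the last to reveal any effect of treatment alone. Budget for modifying the cysteine precursor, and switch only if the mutant matches the adduct's affinity and kinetics.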